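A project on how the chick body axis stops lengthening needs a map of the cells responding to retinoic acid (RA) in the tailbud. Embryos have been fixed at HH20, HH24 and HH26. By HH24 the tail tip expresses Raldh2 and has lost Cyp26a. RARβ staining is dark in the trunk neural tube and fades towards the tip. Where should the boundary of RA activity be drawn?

Start from how a stain arises. RA binds receptors, receptors act at a gene's response element, and a probe detects the transcript. Colour therefore requires RA, a locally responsive gene and a working probe. Dark trunk staining establishes the probe, leaving two explanations for a pale tip: little RA, or an unresponsive gene.

Synthesis without Cyp26a points to the second, and RARβ does underreport in this tissue. You therefore need another target. Crabp2 carries DR1/DR2 elements, whereas RARβ carries DR5, and it reveals late tailbud activity, although whether the elements explain the difference is unproven.

Any replacement might also be expressed independently of RA, so it must fade when local signalling is blocked. The procedure follows:

1. Hybridise siblings with antisense Crabp2 and section them.
2. Culture fresh HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or vehicle.
3. Develop their Crabp2 stains together, looking for reduction under both inhibitory treatments.

Draw the boundary around the RA-dependent Crabp2 domain. It shows where cells respond, without measuring concentration.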